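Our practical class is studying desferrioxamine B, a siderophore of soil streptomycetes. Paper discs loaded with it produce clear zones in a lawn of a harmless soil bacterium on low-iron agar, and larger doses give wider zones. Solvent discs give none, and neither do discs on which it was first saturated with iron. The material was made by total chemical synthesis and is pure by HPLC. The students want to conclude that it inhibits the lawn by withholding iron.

A hasty verdict of "inhibitor unidentified" would throw away a sound result. That caution belongs to zones made by living producers or their extracts. There, deleting a siderophore gene or adding iron can also switch off a second antimicrobial, so losing the zone does not identify its cause.

These discs carry a pure synthetic compound. No producer is present, and there is no pathway supplying other products.

The ordinary reasoning therefore holds. A zone forms where something diffusing from the disc exceeds its inhibitory concentration. The disc supplies only solvent and desferrioxamine, and solvent does nothing, so desferrioxamine is responsible. A larger load pushes the inhibitory concentration farther out, which explains the wider zones. Saturating the molecule with iron leaves it unable to bind more, and the accompanying loss of activity supports sequestration.

Have the students plot zone diameter against the logarithm of dose, show both controls, and conclude that desferrioxamine B inhibits this bacterium at the tested doses on this agar, with iron withholding as the supported mechanism.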